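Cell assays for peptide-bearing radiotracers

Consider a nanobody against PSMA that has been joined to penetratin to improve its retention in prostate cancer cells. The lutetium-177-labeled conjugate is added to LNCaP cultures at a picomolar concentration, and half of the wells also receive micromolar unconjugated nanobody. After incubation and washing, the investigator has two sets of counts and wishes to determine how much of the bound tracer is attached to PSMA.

Two further sets are required: PSMA-negative cells, preferably a matched knockout, with and without competitor. Unconjugated nanobody can suppress the conjugate's nonspecific binding, which inflates the simple difference, whereas incomplete competition shrinks it. That difference therefore guarantees neither a lower nor an upper bound.

With conditions and cell amounts matched, calculate:

Specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells.

Evidence for the effect is sparse, but the negative cells test for it directly. If their binding does not fall, ordinary subtraction suffices.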